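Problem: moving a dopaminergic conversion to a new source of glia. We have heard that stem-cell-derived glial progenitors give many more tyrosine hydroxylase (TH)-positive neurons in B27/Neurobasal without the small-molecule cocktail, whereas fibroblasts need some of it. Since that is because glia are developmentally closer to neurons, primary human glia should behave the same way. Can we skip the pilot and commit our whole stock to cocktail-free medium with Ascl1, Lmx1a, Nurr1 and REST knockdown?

Diagnosis. The shortcut depends on an explanation that has not been established. The effect itself is solid: with those factors, human stem-cell-derived glial progenitors give around ten times the TH fraction or more in cocktail-free B27/Neurobasal as in standard NDiff227 with cocktail, with similar neuron yield. Adult fibroblasts lose many neurons without the cocktail and have a lower TH fraction without CHIR99021.

Developmental closeness is one possible reason. However, the fibroblast protocol also adds Lmx1b, Foxa2 and Otx2 and differs in vectors and timing, any of which could account for the contrast. Being glial therefore does not guarantee that your cells will benefit.

Action.

1. Thaw a small portion of the primary stock and transduce it as one batch. Include stem-cell-derived progenitors as a positive control if you have them.

2. Supply doxycycline at 2 µg/mL continuously from day 1.

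3. Make up Neurobasal with 1:50 B27 without vitamin A, 1:100 non-essential amino acids, 1:100 L-glutamine and 1:500 penicillin-streptomycin. Supplement it with 2 µM LM22A4, 2 ng/mL GDNF, 10 ng/mL NT3 and 0.5 mM dibutyryl-cAMP. Keep this formulation intact, since the base contributes to the gain in progenitors.

4. On day 3, assign wells to your usual medium or to this formulation with the entire cocktail, the cocktail lacking CHIR99021, or none of it.

5. On day 14, count TAU-positive neurons and TH-positive cells per well. Cocktail-free control progenitors should show TH in about a fifth of their neurons.

6. Rank the primary cultures by TH-positive neurons per well. A higher percentage is little help if most of the neurons have disappeared.

Learning whether the starting cell explains the contrast would take fibroblasts and progenitors run side by side under one protocol. Your choice needs only the two-week pilot, so hold back the stock and commit it to the medium that wins.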